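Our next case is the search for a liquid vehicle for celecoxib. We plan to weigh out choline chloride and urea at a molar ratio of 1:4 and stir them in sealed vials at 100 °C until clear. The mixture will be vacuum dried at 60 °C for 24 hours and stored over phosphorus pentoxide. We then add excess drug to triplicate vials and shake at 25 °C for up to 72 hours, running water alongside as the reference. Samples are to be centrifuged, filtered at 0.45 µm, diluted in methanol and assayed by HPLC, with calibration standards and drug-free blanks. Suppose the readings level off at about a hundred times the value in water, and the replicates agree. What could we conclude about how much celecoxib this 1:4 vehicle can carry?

The HPLC responds to celecoxib in whatever liquid passes the filter, so I need to know what that liquid is. The blanks cover interfering peaks, and a reproducible hundredfold plateau is unlikely to come from stray drug particles after centrifugation and filtration. I am willing to believe that the drug is dissolved.

I am less sure that the vehicle is still 1:4. The choline chloride and urea eutectic lies near 1:2, and even that melts around room temperature when dry. At 1:4 there is twice as much urea, and clarity at 100 °C says nothing about its staying dissolved at 25 °C. Thorough drying removes water that might have helped, while days of shaking with drug powder encourage crystallisation.

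Would this be just a few crystals that escape the eye? One mole of choline chloride weighs about 140 g and four of urea about 240 g. If the liquid retains roughly two moles of urea, about 120 g of the 380 g separates, or nearly a third. I would expect a thick slurry or a solid cake. Once excess drug is added, white urea crystals could easily be mistaken for undissolved celecoxib, and the centrifuge would remove both. Any recoverable liquid would be near 1:2 and would give a steady plateau with agreeing replicates, even though no liquid 1:4 vehicle existed.

I would conclude only that the liquid fraction dissolves about a hundred times as much as water, roughly a few tenths of a milligram per millilitre. That figure cannot be assigned to the 1:4 mixture, which probably is not a usable liquid at 25 °C. I would hold drug-free vehicle at 25 °C with a urea seed, examine it by polarised microscopy, and assay the filtrate's urea-to-choline ratio. If it has separated as expected, I would repeat the measurement near 1:2 with controlled water content.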